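**Droplet migration controls**

A hasty reader takes fly larvae carrying inactive tetanus toxin for normal animals. Yet this control for neuronal silencing can itself reduce pheromone attraction, possibly through toxicity, making the silenced larvae's deficit look smaller than it is.

Similarly, malaria parasites engineered to lose a transport protein on drug withdrawal can transport poorly even with the drug, perhaps from incomplete expression. Comparing the two cultures hides their common defect. Both controls already carry some of the effect.

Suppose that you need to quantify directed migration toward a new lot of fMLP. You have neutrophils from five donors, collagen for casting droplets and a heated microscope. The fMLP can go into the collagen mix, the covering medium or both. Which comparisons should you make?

Any control that receives the stimulus may respond as the test does, narrowing the gap. Droplets with equal fMLP inside and outside occupy the position of those larvae and parasites: their cells can drift outward, possibly because collagen adsorbs attractant. They aren't reliably gradient-free, and subtracting them could make a good lot look weak.

1. For each donor, put fMLP in the medium only, gel only, both and neither.
2. Confirm near-zero outward velocity with neither, and subtract it from the medium-only value to estimate chemotaxis.
3. Check that gel-only droplets give inward movement.
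4. Use both minus neither for speed, and record any outward drift without subtracting it.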